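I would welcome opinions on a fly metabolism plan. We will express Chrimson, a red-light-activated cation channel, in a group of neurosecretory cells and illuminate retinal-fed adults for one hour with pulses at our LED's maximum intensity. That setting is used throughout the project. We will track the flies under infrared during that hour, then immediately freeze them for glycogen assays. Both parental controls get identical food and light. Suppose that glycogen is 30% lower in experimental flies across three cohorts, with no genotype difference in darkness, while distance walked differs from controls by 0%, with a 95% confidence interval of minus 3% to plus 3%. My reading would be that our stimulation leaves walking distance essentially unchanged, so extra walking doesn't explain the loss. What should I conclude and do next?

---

The first thing that catches my eye is the maximum intensity, so let's see whether it hurts you. Flies can see bright red light, and it can warm them, so the illumination might push every genotype to a similar walking level and hide an effect of these cells. That would matter if you were claiming that the cells have no influence on locomotion. But you are asking whether the flies that lost glycogen walked farther than their controls during that same hour. Even if they were all at a ceiling, they didn't, and since the whole project uses this setting, a dimmer series would answer a different question.

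Could the light itself be burning the glycogen through heat or stress? Both parental controls get the same light and retinal food, so neither exposure alone explains the gap. Could the experimental flies simply have started with less? The lack of a genotype difference in darkness argues against that, and against any important leak from the channel. Nor is there an unobserved stretch afterwards in which they could run it off, because you freeze them immediately.

Then perhaps the walking result is too weak a negative. Your interval allows at most about 3% extra distance, though. If cost scales roughly with distance, then even controls that spent their entire store on walking would imply an extra cost of only about 3% of that store. With any ordinary amount of glycogen left in the controls, that falls far short of your difference.

What remains is that distance doesn't capture grooming or other muscular work, and the assay doesn't say where the glycogen went. Those would be objections to claiming a direct hormonal action on the stores, but your reading makes no such claim.

So I'm confident you have it right. Conclude that activating these cells under your standard conditions lowers glycogen by about 30%, with walking distance essentially unchanged, and that extra walking doesn't explain the loss. Report the interval, keep the LED setting, and move on to how the cells lower glycogen.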